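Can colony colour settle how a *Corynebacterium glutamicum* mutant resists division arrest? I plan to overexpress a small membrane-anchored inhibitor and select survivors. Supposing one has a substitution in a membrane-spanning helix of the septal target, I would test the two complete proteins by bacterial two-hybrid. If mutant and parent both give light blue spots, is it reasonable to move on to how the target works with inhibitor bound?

Most people would try a longer incubation and accept matching spots as retained binding. Equal colour can survive a real binding defect, though. Two helix substitutions in *Bacillus subtilis* FtsW weaken its association with YneA's membrane segment and remove visible recruitment of overexpressed YneA, while the full-length colour looks unchanged. Whatever makes that assay miss the defect, you can check directly whether something similar might be happening in yours.

Introduce the substitution at the native locus. Image tagged inhibitor and a separate division marker in parent and mutant under identical induction, and blot for intact fusion at similar levels. Normal rings with diffuse inhibitor mean recruitment has failed.

Then use truncations or domain swaps to look for a stable segment that localizes alone, even if it is harmless. If you find one, repeat the two-hybrid against both targets, with full-length and negative controls alongside. Such a segment reveals YneA's defect.

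Call it impaired recruitment if localization and segment binding both drop, and start the tolerance work only if the inhibitor still reaches the septum.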